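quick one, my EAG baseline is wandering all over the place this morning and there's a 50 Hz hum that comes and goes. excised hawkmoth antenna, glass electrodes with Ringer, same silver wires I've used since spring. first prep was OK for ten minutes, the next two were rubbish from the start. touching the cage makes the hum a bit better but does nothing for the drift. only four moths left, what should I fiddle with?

My bet is that the chloride coating on your silver wires has worn out. That causes drift, and a poor contact picks up hum too. Before using another moth, put both electrode tips in one drop of Ringer and watch for five minutes. If it still wanders, it's the electrodes or rig.

1. Rechloride both wires. Sand lightly, rinse, stand in household bleach for 15 to 30 minutes until evenly dark, then rinse well.
2. Fill new capillaries with fresh Ringer, flick out bubbles, and clean and dry any salty holders. Only chlorided wire should touch the saline.
3. Fix the earth, since touching a properly grounded cage should change little. Run the cage, microscope and manipulators to one point at the amplifier ground, then unplug lamps and chargers one by one.
4. If the drop test is steady, suspect drying or poor antennal contact. Top up the humidifier, check the airflow isn't shaking the prep, recut the tip and seat both ends snugly in saline.

Try the repaired rig on a discarded antenna first. Then take one antenna at a time, leaving the other on the moth, and allow five to ten minutes to settle. If a little drift remains, a 0.1 Hz high-pass filter will get you through today, though it can shrink slow responses.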